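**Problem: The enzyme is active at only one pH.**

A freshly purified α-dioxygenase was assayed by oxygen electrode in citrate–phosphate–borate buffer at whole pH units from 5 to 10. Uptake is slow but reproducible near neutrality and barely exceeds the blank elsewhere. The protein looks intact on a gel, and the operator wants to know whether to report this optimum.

**Likely cause:** Such peaks can arise when a buffer ingredient inhibits throughout the series, to a degree that varies with pH. Phosphate is a prime suspect with α-dioxygenases.

**Remedy:** Remeasure in acetate up to pH 6, Tris–HCl from 7 to 9 and glycine–NaOH from 9 to 10, each alone at 0.1 M. Do not substitute PIPES, HEPES or MOPS, which may also inhibit. Only a few homologues have been characterized, so confirm the diagnosis by comparing unnormalized rates at matching pH. Higher rates and a wider curve implicate the mixture.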